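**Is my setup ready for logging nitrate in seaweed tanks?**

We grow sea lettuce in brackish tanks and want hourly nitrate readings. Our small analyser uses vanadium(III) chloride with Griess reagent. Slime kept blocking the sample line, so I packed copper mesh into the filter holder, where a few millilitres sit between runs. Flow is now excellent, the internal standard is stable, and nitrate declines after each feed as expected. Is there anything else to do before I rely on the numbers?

**Best answer**

Take the mesh out first. It could be making you read low by something like a third, even though the curves look sensible.

Vanadium(III) converts dissolved Cu(II) to Cu(I), which hampers nitrate reduction and appears to destroy the diazonium intermediate needed for colour. That mechanism is inferred, but interference starts at around 2 µM copper, and a few millilitres resting on mesh can exceed that within ten minutes. Your internal standard never passes through the holder, so it cannot warn you.

1. Install a 0.45 µm polyethersulfone filter in a clean plastic holder and guard. Keep brass, bronze and copper paint away from the sampled water too. An open copper cage may interfere less, but nobody has established a safe distance.
2. Deal with slime by changing filters regularly, adding mechanical cleaning if necessary. Watch the flow to find the interval your tanks need.
3. Check the old assembly against the new one using the same fresh tank water. Cover your salinity range, allow the normal hour of standing, and run replicates. Percentage bias is 100 × (mesh reading/plastic reading − 1). A negative value larger than the replicate scatter means your earlier logs are suspect.
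4. If you still want a copper part, also challenge it with nitrate in artificial seawater containing 8 mg/L glutathione. This stands in for natural thiols, and humic acid is no substitute.
5. Once logging resumes, collect bottles away from the inlet at the moments the analyser samples. Have them measured independently, and look for a shortfall that changes with salinity.

Avoid scaling up the old readings by a constant, because the loss varies with the water. Masking additives and chloride-free reagents are unproven. Switching to cadmium is no cure either, since a copper inlet can then pass with clean standards yet lose most of the signal in natural brackish water.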